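**Measuring dipicolinic acid (DPA) in mutant spores**

In *Clostridium difficile*, spoVAC and dpaAB mutant spores contain almost no DPA, yet their supernatants can absorb strongly at 270 nm. In some preparations they read well above wild type before boiling, and boiling changes little. The usual shortcut of reading boiled supernatant against buffer can therefore make a DPA-less mutant appear to contain DPA.

The absorbing material is not DPA, and its identity is unknown. It could come from the spores themselves or be carried over during purification. Its level varies between preparations, so each needs its own unboiled control.

One way to set this up is to take two equal aliquots, each with about 2 × 10^7 spores in 1 ml of buffer. Boil one and hold the other at 37°C, both for an hour, then pellet the spores and read the supernatants. Treat wild type the same way. Subtracting the unboiled A270 from the boiled value removes any background the two aliquots share. Keep the raw values too, since a high unboiled reading or a small rise warns you of trouble.

Measure DPA in those same supernatants by terbium fluorescence, which eliminates the false signal and clearly separates these mutants from wild type. A working recipe is 10 µl of supernatant in 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. After 15 minutes, read with excitation at 270 nm and emission at 545 nm. For absolute amounts, run DPA standards in the same buffer.

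A270 remains reasonable for detecting DPA in wild-type and sleC mutant *C. difficile* spores purified on 50% Histodenz, which lack the elevated background. A boiled reading near the buffer blank also still shows that little DPA was released, provided the wild-type control works, because background only adds absorbance.

Whether the problem extends to other species, other strains or partial DPA defects is not established. The unboiled control costs only one aliquot, so include it there anyway. If unboiled readings are low and boiling gives similarly large rises in mutant and wild type, this artifact is not hiding a defect. Otherwise, use terbium before drawing a conclusion.

With *C. difficile* mutants that could lack DPA, plan for the background from the start: pair every boiled sample with an unboiled one from the same preparation, and confirm DPA content by terbium fluorescence.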